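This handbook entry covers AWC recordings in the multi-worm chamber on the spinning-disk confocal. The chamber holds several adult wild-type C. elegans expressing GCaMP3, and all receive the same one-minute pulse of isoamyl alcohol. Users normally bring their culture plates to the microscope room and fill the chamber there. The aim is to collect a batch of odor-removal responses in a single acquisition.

Adults taken straight from food can lack any detectable AWC removal response, so expect a flat average from immediate loading, however many worms you image.

1. Hold worms on a food-free plate first, because the usual rise depends on deprivation.
2. Pilot 0, 15, 30, 60 and 120 minutes with separate batches, since the required wait is unknown. Adopt the shortest reliable interval.
3. Match time off food across batches, including chamber time, because deprivation continues there.
4. Compare fed and starved batches yourself, as findings elsewhere are mixed.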